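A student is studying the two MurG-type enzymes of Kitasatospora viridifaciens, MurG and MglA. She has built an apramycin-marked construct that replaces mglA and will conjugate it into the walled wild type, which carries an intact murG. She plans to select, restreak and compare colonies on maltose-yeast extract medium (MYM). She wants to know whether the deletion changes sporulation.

A cell wall mutant can fail to establish on a medium where it would later grow normally, so the gene being removed matters when choosing selection plates.

Question 1. When does that difficulty arise in this species?

It arises when murG is deleted and the cells must come to rely on MglA. Those deletions should be recovered on high-sucrose L-phase medium (LPMA) and moved to MYM only after confirmation.

Question 2. Does this student need to change her plates?

She does not. Her target is mglA, and murG remains intact, so the usual enzyme continues supplying wall precursor throughout. Deletions of mglA alone are readily recovered on MYM. Sucrose would add needless osmotic stress and encourage wall-deficient cells.

Question 3. How should she proceed?

She should select with apramycin on MYM, counterselect the donor with nalidixic acid, and screen for marker-resistant, backbone-sensitive colonies. Because the cells contain multiple chromosomes, she should use sensitive PCR to exclude remaining mglA. She can then compare sporulation in independent mutants and the parent after about seven days.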